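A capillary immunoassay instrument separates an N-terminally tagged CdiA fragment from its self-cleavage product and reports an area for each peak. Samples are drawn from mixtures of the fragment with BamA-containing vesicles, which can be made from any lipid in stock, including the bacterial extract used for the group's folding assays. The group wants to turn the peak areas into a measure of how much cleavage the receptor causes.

Each molecule carries one tag, so the fraction cleaved is f = product area/(product area + precursor area). Some cleavage occurs without receptor, so BamA's contribution is Δ = f(BamA vesicles) − f(empty vesicles).

Cleavage follows insertion, which CdiA apparently accomplishes itself after docking. Both terms therefore depend on lipid, regardless of whether BamA can fold barrels there. In E. coli polar extract, expect both to vanish, leaving Δ near zero.

Choose the lipid that maximises Δ. Only saturated C10–C14 phosphatidylcholines are known to work, and DMPC leads. Measure both DMPC preparations after four hours at 25 °C, expecting roughly 0.7 − 0.1 = 0.6.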